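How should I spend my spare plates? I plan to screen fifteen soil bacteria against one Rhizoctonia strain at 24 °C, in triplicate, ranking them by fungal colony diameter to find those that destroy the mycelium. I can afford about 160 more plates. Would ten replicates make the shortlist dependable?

Best answer: You would be measuring distance travelled more precisely, when your question is about death. A stalled organism can restart, and a dead one may have covered plenty of ground first. Any bacterium that destroys Rhizoctonia late could therefore rank poorly however often you repeat the test. That is only a suspicion for your isolates, but you can settle it.

Spend the plates on measuring regrowth alongside inhibition. Keep triplicates, add a second Rhizoctonia strain in case killing depends on strain, and include a non-antagonistic bacterium as well as fungus-only plates, since even inactive company can reduce growth. After reading diameters, transfer an equal plug of mycelium from each plate to fresh agar. When controls have grown well, a plug that yields nothing suggests killing, whereas one that yields bacteria may still be suppressed. Shortlist using both measurements, strain by strain.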